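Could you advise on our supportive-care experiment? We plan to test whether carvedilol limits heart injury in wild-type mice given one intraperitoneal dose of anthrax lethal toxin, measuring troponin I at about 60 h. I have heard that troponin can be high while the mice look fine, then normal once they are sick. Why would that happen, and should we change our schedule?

The early rise probably reflects injury already under way, because troponin I is heart-specific and structural damage follows. The fall after 36 h comes from one laboratory. Others find raised troponin at 48 h, and nobody has established why they differ.

At 60 h, both arms could read normal despite damaged hearts, and routine histology may miss that damage too. Check your timing with a small pilot without carvedilol. Plan on bleeding both arms and matched vehicle controls at about 24 and 48 h, adding 6–8 h if feasible.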